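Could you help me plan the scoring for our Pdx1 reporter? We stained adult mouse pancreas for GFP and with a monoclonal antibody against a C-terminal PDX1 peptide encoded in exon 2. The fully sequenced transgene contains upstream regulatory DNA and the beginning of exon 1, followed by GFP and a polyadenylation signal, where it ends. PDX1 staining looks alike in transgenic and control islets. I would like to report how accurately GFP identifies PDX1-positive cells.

An antibody labels its epitope on whichever protein carries it, so overlap misleads when a reporter includes a native fragment containing that epitope. Your antibody's target is encoded in exon 2, which your transgene lacks. Together with the unchanged staining pattern, that makes ordinary co-staining appropriate.

Set thresholds using negative controls, and score each channel in single optical sections, keeping faintly positive nuclei. For each mouse, report the percentage of GFP cells containing PDX1 and the percentage of PDX1 cells containing GFP. You can read those directly as measures of fidelity.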